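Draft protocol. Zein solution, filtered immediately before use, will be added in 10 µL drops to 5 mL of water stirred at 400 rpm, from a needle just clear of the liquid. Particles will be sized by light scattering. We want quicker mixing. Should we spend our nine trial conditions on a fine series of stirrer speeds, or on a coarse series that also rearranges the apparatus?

Comments. Old aggregates are the usual worry with zein, but fresh filtration deals with those.

More important is that the feed arrives with almost no fall. Gently delivered liquid probably lingers on top, while a falling drop reaches the currents below, provided these are strong enough to spread it. A speed series would leave your zein at the surface throughout, and could suggest that only hard stirring works.

Take the second option. In a few millilitres of well-stirred aqueous ethanol, a 3.5 cm fall shortens mixing five- to eightfold, against three- to fivefold for doubled speed. Weak stirring can erase the gain, and water needs its own check.

1. Clamp the needle 0, 1.75 and 3.5 cm above the liquid, testing each at 200, 400 and 800 rpm.
2. Film a drop of base neutralising acidified indicator, four times per condition.
3. Make particles at the promising settings, and choose by size, polydispersity and yield.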